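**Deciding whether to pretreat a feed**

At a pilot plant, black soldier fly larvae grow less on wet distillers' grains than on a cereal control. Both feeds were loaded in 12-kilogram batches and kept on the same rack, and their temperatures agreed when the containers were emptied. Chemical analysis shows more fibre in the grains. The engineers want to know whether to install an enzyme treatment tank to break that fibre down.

The conventional appraisal treats the whole weight deficit as growth that fibre digestion could recover, although fibre has not been shown to cause it. The grains may have heated early and cooled just as the control began warming. Agreement at emptying can conceal an earlier difference greater than 20 °C.

Run both feeds again in replicate, measuring each container's core at least once a day from loading. Follow pH, edge temperatures and larval distribution too, weigh samples daily, and count survivors. Graph growth alongside temperature and look for a setback during or after heating.

If the traces remain together, proceed to a small enzyme test. If they part, rear each feed both cooled and uncooled, leaving ration, moisture and density unchanged, and make sure the cooled traces overlap. A deficit that shrinks implicates heat and makes shallower loading or better aeration worth trying. Only the remaining deficit is a candidate for a fibre explanation, and pH could contribute to it as well.

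Heat's share of such losses is not known in advance, so postpone the tank until it has been measured.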